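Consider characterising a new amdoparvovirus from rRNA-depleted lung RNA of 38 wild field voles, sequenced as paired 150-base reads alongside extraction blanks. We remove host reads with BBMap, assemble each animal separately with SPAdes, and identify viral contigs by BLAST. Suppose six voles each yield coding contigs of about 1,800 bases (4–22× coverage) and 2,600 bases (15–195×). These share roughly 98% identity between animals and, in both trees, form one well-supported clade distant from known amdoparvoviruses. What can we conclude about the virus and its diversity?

We can conclude that six of the 38 voles, about 16%, carried detectable sequences of one distinct amdoparvovirus lineage with little diversity in this sample, assuming the blanks were clean. It is a candidate new species, with formal assignment depending on its NS1 protein identity to known members.

The two contigs together approach the expected coding length, occur in the same animals and give matching trees, which supports their belonging to one virus. Could assembly errors or the joining of co-infecting variants mislead us? A few wrong bases are plausible at fourfold coverage, but separate assemblies would not converge on the same divergent sequence six times. Likewise, a mosaic of variants that are about 98% identical would still fall within their clade, and could not create the long branch separating it from known viruses.

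The 2% difference amounts to roughly 35 and 50 positions in the two contigs. Since it also appears in the better-covered one, most is probably real. We have six closely related consensus sequences of the same new virus.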